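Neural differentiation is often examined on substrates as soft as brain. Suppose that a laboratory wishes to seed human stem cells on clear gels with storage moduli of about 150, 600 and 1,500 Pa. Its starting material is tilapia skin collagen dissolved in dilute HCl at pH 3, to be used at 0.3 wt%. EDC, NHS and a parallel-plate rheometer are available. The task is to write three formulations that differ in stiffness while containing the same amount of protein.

Crosslink the acidic solution directly, with NHS at one tenth the molar concentration of EDC. The customary ratios of 0.5 to 1 make the dose response nonlinear, and neutralizing buffer promotes fibrils that cloud the gel.

The softest formulation takes 22 mM EDC and 2.2 mM NHS, and the stiffest takes 100 mM and 10 mM, all as final concentrations. Little is gained outside this window, because 10 mM EDC cannot form a stable gel and higher doses reach a plateau.

Find the middle formulation by interpolation. Up to 50 mM, each additional millimolar adds roughly 23 Pa, so the dose is 22 + (600 − 150)/23, or about 42 mM EDC, with 4.2 mM NHS.

Prepare the crosslinkers in water at a fixed NaCl level, mix with collagen on ice, and cast 2 mL per 35 mm dish. Allow gelation overnight at 25 °C, give six 40-minute PBS washes, and coat with vitronectin before seeding. These figures may not transfer between lots, so check 22, 50 and 100 mM gels at 37 °C after 24 hours.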